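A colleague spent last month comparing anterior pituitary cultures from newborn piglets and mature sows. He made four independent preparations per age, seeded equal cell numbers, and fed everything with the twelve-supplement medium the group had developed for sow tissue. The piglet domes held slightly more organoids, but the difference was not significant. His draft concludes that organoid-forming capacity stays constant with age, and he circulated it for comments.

The conclusion is premature. Rich adult medium holds back neonatal mouse pituitary cells, making the ages look alike, and it may do so in pigs. He should split fresh preparations from both ages between sow medium and its base with just RSPO1, EGF, SB202190 and cholera toxin at his current doses. If piglet counts climb while sow counts hold, the reduced medium should carry the age comparison. This mouse recipe needs retesting in pigs. Should it fail, he should drop supplements individually, retain those whose removal lowers yield, and test that mixture on both ages.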